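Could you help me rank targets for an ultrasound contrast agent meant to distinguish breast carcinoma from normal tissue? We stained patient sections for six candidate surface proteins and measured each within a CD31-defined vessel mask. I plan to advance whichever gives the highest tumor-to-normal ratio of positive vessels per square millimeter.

A quick ranking could favor a target that is abundant on normal capillaries your mask omitted. Most lobular capillaries can express CD36 without detectable CD31 or von Willebrand factor, whereas carcinoma vessels are typically CD31-positive and CD36-negative.

Restain with both markers alongside your candidates. Exclude adipocytes, and confirm CD36-only vessels through laminin sheaths, single-file red cells and continuity with CD31-positive vessels. Rebuild the mask from validated vessels with either marker, count each once, and rerank. Other laboratories' findings are inconsistent, so compare both masks in your normal tissue before choosing.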